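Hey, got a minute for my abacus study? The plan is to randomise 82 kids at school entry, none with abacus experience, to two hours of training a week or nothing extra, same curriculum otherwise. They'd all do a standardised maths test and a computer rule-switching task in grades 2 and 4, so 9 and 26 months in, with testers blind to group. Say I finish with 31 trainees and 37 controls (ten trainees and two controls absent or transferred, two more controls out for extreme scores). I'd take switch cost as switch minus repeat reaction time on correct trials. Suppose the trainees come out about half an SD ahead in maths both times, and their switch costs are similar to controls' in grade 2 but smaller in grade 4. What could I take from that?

With no baseline test, I'd first ask whether the groups differed anyway. Chance imbalance is already covered by the uncertainty, roughly 0.25 SD as a standard error, but losing ten trainees against four controls is not. Assuming 41 per arm, losing precisely the ten weakest trainees would lift their mean by roughly 0.4 SD. Absence and transfer are unlikely to sort children that sharply, so a bias nearer 0.1 SD is more plausible. Check any scores you have for leavers, and rerun with the two extreme controls restored.

The scoring also does more than intended. Keeping only correct trials hides errors, and subtraction doesn't fully remove general speed, since faster children tend to have smaller differences. Being 10% faster would shrink costs by only roughly 10%, however, and your repeat times and error rates will show whether either matters.

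The lessons themselves deliver extra number practice and adult attention along with the abacus. Dozens of additional hours a year could explain much of the maths gain. That is still an effect of your programme, but you can't credit the abacus specifically.

You could reasonably conclude that the programme probably improved maths by nine months, with the advantage maintained at 26, although its size is imprecise (roughly zero to one SD). The smaller grade 4 cost suggests a later switching benefit, provided accuracy is no worse. Test the group by grade interaction before saying it emerged over time. The results wouldn't show that better switching caused the maths gain, which appeared first.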